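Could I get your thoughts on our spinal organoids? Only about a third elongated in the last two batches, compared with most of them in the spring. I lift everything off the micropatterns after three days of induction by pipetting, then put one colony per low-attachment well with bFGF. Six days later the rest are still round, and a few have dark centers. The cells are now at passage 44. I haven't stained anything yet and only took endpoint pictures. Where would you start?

I'd start with the colonies on the day you lift them. My best bet is that fewer are forming a proper central protrusion by day 3, so they go into suspension without an axis and round up. Photograph each before and after lifting, then track it by well. If only those with a compact, raised center elongate, pick just those and check your seeding density and CHIR stock, assuming that is your Wnt agonist. Islands already full at induction tend to form broad domes instead of protrusions, so start when they are at least half covered but still show bare matrix.

Drift in the cells could be behind this, since faster growth fills islands sooner. Passage 44 isn't inherently too old, but thaw a vial from spring or earlier, give it two or three passages and run both together. If the earlier cells win at matched coverage, switch, and test the current culture for mycoplasma and copy number changes, including 20q11.21.

If good colonies also stay round, suspect the bFGF or lifting damage. Use a fresh aliquot, typically at 20 ng/mL, and refresh it daily because it decays quickly at 37°C. Lift gently with a wide-bore tip and discard torn colonies. The dark centers are probably dense or dying tissue secondary to staying round.

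For the next run, compare current and fresh reagents, take daily pictures from before induction and stain a few day 3 colonies for SOX2 and brachyury. Domes usually have a normal SOX2 center and brachyury edge, so score shape separately. If the center and edge domains are poorly separated even with earlier cells, titrate CHIR about 1 µM either side of your usual dose.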